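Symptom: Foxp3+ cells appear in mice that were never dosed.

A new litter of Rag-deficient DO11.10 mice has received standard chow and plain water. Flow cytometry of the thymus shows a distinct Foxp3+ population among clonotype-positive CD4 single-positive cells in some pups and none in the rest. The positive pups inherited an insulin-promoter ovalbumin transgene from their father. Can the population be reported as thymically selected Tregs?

Yes. Caution is needed with intestinal samples, where ovalbumin-naive mice of this strain can exceed wild-type Treg frequencies despite a negative thymus and nearly negative spleen. That partly dietary background mimics thymic Tregs in Helios, Neuropilin-1 and demethylation. Not every laboratory finds it, so check each tissue and diet if you later sample gut.

Here you examined the thymus directly, and the positive pups carry a selecting agonist expressed there. Gate as usual, compare counts with littermates lacking the ovalbumin transgene, and report agonist-driven thymic selection.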